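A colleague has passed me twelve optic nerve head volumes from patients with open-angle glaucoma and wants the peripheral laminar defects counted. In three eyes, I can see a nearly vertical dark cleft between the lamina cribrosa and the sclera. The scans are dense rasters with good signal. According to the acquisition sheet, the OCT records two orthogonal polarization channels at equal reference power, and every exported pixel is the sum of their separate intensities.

A cleft at this location would give me pause on conventional OCT. Such an instrument detects a single polarization component, so birefringent sclera can darken an intact insertion over many slices. But the acquisition sheet says these pixels are already |E1|² + |E2|², with the references balanced. Light that the sclera shifts out of one channel is collected in the other. These images are polarization-independent, and I can grade them in the ordinary way.

1. I will fix my definition before looking further. A defect must be a distinct interruption of the laminar tissue and its anterior surface, meeting the size threshold in our protocol.
2. I will page through all twelve volumes, with the clinical data hidden, so that the three obvious eyes do not get all my attention. Any sector where I cannot see the insertion will be marked ungradable.
3. I will follow each cleft into the neighboring B-scans. A dark patch confined to one slice could easily be speckle.
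4. I will look above it for vessels or other strongly attenuating tissue. A dark column that begins at a vessel and runs down through the prelaminar tissue is a shadow, and summing the channels does nothing to prevent that.
5. I will check that the cleft occupies the corresponding position en face and does not simply trace a vessel's course.
6. I will record its clock hour and width, keep disinsertions distinct from central holes, and ask a second reader to grade independently. We will resolve disagreements together.

Clefts that pass these checks go into the count as focal laminar defects. My methods paragraph will name the instrument and say how its channels were combined. The volumes in hand are enough to answer my colleague's question, so I can start grading this afternoon.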